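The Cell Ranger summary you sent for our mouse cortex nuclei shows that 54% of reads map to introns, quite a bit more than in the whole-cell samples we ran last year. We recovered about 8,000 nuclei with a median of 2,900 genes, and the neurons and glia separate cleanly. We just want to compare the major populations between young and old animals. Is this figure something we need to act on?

No, 54% intronic reads is normal for cortex nuclei. Nuclei are rich in unspliced RNA, whereas whole cells contain much more mature cytoplasmic mRNA. Your gene counts and clean separation both point to good data.

Intronic reads are counted by default from Cell Ranger 7 onwards, and a median of 2,900 genes suggests yours were. Keep that setting and the reference the same across all samples.

Go ahead with the comparison, treating each animal as a replicate, ideally with at least three or four per age. Use propeller for proportions, and for expression, sum counts per animal and cell type before running edgeR or DESeq2. Leave last year's whole cells out, because preparation differences could look like age effects.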